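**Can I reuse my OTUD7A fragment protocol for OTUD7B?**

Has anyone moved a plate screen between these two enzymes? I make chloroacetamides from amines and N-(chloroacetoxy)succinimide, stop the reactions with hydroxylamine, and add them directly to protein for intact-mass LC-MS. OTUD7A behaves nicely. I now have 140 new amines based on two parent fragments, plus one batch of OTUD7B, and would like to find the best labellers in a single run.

**Best answer**

Copying the protocol could give you an empty hit list even if the plate contains good ligands. Hydroxylamine stays in the mixture, and OTUD7B can lose its intact-protein signal under conditions that OTUD7A tolerates. There is no established safe concentration or substitute quencher, and constructs and buffers may differ, so spend a little protein on a pilot.

1. Treat OTUD7B with DMSO, with hydroxylamine alone, and with quenched and unquenched reactions containing no amine. Use your real buffer, temperature and incubation time. Look at absolute counts as well as masses, since a spectrum rescaled to its tallest peak can hide a large drop.

2. Let that decide the quench. Keep it only if the signal holds. If the signal falls and the unquenched blank is mostly unmodified protein, go without. If that blank is heavily chloroacetylated (about +76 Da each time), lower the ester excess or purify the library.

3. Make the compounds by adding 20 µL of 10 mM amine to 20 µL containing two equivalents of ester and three of diisopropylethylamine, all in DMSO. Reserve wells for solvent alone and reagents alone. Allow an hour, then verify conversion by LC-MS.

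4. If your protein proved sensitive, add nothing more. If it passed, quench an aliquot just before use, exactly as in the pilot.

5. Dilute a hundredfold, to a nominal 50 µM, with 0.5–1 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl. Leave it for 24 hours at 4 °C before measuring.

6. Read the reagent wells first. Unquenched ester cannot exceed fragment concentration × (ester equivalents − fractional conversion), which is 60 µM at 80% conversion, but only those wells tell you how much background it produces.

7. Accept compounds whose expected single adduct beats the purified parent at 50 µM, and throw out any that label repeatedly.

Finally, purify your favourites and measure them again. Stronger labelling may just mean greater reactivity or lipophilicity, so test selectivity separately, for instance by competitive lysate profiling. Comparing unquenched OTUD7B percentages with your quenched OTUD7A values will not establish it.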